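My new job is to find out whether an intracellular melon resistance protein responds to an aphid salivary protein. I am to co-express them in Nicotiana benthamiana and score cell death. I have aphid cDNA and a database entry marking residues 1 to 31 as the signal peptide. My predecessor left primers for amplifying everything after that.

Those primers stake everything on a longish prediction, and a few wrongly removed residues could silence the response. Keeping the signal peptide might silence it too. The evidence is sparse and fungal, so I will check both possibilities here. I will clone the entire coding sequence first, then make versions starting at residues 1, 21, 26 and 32, plus any site a second predictor offers, giving each truncation a start codon. I will compare them in the same backbone and accept reproducible, receptor-dependent death from any version as evidence of recognition.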